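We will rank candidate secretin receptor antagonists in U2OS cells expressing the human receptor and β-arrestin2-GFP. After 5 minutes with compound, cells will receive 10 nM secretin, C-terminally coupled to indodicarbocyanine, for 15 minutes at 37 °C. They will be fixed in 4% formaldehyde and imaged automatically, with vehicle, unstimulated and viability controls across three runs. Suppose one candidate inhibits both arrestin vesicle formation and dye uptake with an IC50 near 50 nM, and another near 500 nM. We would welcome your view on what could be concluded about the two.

If this ranking later proved wrong despite clean controls, one suspect would be optical interference, since vehicle and viability wells cannot reveal quenching by a compound. However, it would have to suppress both far-red uptake and the redistribution of GFP into vesicles at matching nanomolar concentrations, which is improbable.

A second suspect is that both readouts depend on receptor trafficking, so an inhibitor of arrestin recruitment or endocytosis could mimic an antagonist. Such potent, nontoxic, general inhibition is much less likely than receptor blockade, and an unrelated receptor would provide a simple counterscreen.

Finally, five minutes of preincubation and fifteen of stimulation may not bring a slowly binding compound to equilibrium. This could shift an IC50, but reversing the order would require a differential error exceeding tenfold, and nothing here suggests one. Both compounds also face the same labelled agonist at the same concentration.

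Both candidates therefore behave as functional antagonists of secretin-driven arrestin recruitment and ligand internalisation, and the 50 nM compound is about tenfold more potent under these conditions and should be prioritised. The values are assay-specific IC50s, so binding affinity, competitive mechanism and inhibition of cAMP signalling would need their own measurements.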